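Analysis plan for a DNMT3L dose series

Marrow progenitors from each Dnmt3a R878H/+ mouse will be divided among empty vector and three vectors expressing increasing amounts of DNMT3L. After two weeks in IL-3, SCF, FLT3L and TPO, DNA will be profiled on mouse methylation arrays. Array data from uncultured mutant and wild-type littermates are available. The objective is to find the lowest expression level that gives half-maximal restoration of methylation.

The zero of the dose curve will be each mouse's cultured empty-vector sample. We expect it to exceed uncultured mutant marrow, because cells with residual DNMT3A partly remethylate during expansion, probably through sustained expression of the enzyme. Anchoring at the uncultured value could make an ineffective dose appear half-maximal.

Hypomethylated probes will be selected from the uncultured arrays, giving mean beta values M for mutant and W for wild type. For each mouse with control value C, the response will be (dose sample − C)/(W − C). The chosen dose will be the lowest reaching half the plateau response.

Sample size will rest on paired differences from C, with W − C as the largest likely effect. We will provisionally set C = M + 0.5(W − M), which requires about four times as many mice as a stationary baseline at equal variance. Because the size of the drift is poorly established, a two-week empty-vector pilot will replace this guess.

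Wild-type DNMT3A will serve as the positive control. Dnmt3a-null cultures should show little drift and no response to DNMT3L.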